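Green cells sorted from an mpeg1.1:GFP zebrafish larva usually go into a tube marked "macrophages". Yet neutrophils and several other cell types switch on mpeg1.1 themselves, and land in the same tube. Sequence its contents, and their genes appear to be macrophage genes.

Rat spleen offers a second example. Immunologists trained on mice read CD4 on a lymphocyte as the sign of a T cell, but in rats most marginal zone B cells display it too, and the T cell count comes out high. Each marker collects a wider membership than its reputation suggests.

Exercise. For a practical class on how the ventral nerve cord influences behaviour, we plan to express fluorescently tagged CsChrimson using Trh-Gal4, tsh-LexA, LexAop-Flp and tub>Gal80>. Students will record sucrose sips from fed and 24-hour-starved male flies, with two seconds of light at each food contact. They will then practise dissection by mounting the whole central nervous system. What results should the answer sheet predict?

Solution. Only tsh separates cord from brain in this design, just as one reporter defines the macrophages and one antibody the T cells. We should therefore ask whether some brain neurons get through, like the neutrophils and B cells. If so, the light will activate them too, and the class will credit the cord with an effect that may arise in the head.

Which cells get through is a matter of observation. Predict fluorescence in the cord and, quite possibly, in a few lateral subesophageal (SEL) and posterior lateral protocerebral (PLP) neurons. The SEL cells appear from their location to be sugar-responsive. On limited evidence, also predict longer sips in starved flies and little change in fed ones. Have students co-stain for serotonin and count both clusters across several brains. Give full marks for assigning the longer sips to the combined cord, SEL and PLP population.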